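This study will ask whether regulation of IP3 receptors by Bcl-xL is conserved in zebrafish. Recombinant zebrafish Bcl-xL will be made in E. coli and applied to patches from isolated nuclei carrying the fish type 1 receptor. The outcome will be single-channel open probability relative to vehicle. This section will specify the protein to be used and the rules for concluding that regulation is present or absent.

The customary choice is a soluble construct with its hydrophobic tail deleted, but this could make a purification shortcut look like a species difference. Anchorless mammalian Bcl-xL is folded and stable, yet fails to inhibit IP3R1 at 1 µM, where full-length protein succeeds. Purified anchorless Bcl-2 does inhibit, so relatives are no guide. The requirement is not established in fish, and we will test both forms.

Full-length protein will be the primary reagent. Its tail will be verified by intact mass, because bacterial clipping escapes routine SDS-PAGE. Membrane activity will be measured at 8–500 nM on dye-loaded liposomes with 100 nM Bax and 20 nM Bim, relative to release without Bcl-xL.

Both forms will be recorded at 0.1, 0.3 and 1 µM beside vehicle, using IP3 that is submaximal for the fish receptor.

Equal effects will qualify the truncation for these conditions. If neither works, we will review liposome activity, agonist dose and a purified anchorless Bcl-2 control before rejecting conservation. If only full-length protein works, we will test the truncation at higher doses and base our conclusion on full-length protein.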